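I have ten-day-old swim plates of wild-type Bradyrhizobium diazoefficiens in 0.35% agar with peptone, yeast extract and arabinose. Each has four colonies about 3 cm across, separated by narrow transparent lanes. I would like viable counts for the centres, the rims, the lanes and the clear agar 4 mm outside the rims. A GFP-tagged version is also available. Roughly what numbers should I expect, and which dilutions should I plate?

Most people would assign the rim a broth-like turbidity threshold of 10⁷–10⁸ cells/ml, assume an exponential decline, and predict about 10⁵ CFU/ml a few millimetres out. That can be 100-fold too low, leaving your drops too crowded to count. Plan for about 10⁷ CFU/ml at 4 mm and 10⁸ in the lanes, with the centres densest.

A thin, hazy layer can hide many cells, and some swimmers appear to run ahead without growing to full density. How much each effect contributes is unknown.

1. Mark a pilot transect with several measured distances beyond the rim, including 4 mm. Extend it until counts reach the detection limit, if the plate allows, because one distance cannot establish the shape or reach of the tail.
2. Use a separate uninoculated plate as your blank, since any clear area of a test plate may be populated.
3. Sample from the outside inward with fresh tips, taking the lanes before the rims and centres.
4. Add 100 µl of agar to 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again.
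5. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶ for clear agar, extending to 10⁻⁸ for turbid agar.
6. Count after about five days. Calculate CFU/ml as mean colonies divided by the product of 0.02 ml and the total dilution, including the first tenfold step. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml. Use the pilot to narrow later dilution ranges.
7. Before blaming a high count on carryover, look for GFP-tagged cells in clear agar under the microscope. Before attributing the lanes to killing, use live/dead staining and test for outgrowth in fresh medium.

These planning figures are rough guides from one strain under conditions like yours. Measure afresh if you change the species, agar strength or colony age.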